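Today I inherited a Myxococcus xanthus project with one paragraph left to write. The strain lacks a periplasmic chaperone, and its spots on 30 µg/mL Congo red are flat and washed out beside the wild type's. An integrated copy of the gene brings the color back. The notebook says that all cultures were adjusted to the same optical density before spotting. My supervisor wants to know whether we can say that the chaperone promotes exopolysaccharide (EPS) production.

A spot gets its color from cells that survive, multiply and make stainable material while sitting on the dye for days. Losing a chaperone could weaken the envelope enough for Congo red to inhibit that growth. I'd then see a washed-out spot even with normal EPS, and the restored gene would rescue it. Matching optical densities only controlled the start.

So I need counts. I'll spread triplicate tenfold dilutions on 1.5% agar with and without Congo red and incubate for five days at 33°C. For each strain I'll calculate E = titer with dye/titer without, then take E(wild type)/E(mutant) as fold sensitivity.

I also need independent evidence about EPS. I'll pour separate 0.5% agar plates with 50 µg/mL calcofluor white or 20 µg/mL trypan blue, include an EPS-negative strain, and lower either dye if growth suffers.

If several stains are faint over comparable growth, I'll write "reduced EPS," noting any sensitivity too. If survival drops but both alternatives look normal, I'll write "Congo red sensitive, with no detectable EPS defect." Until then, I can only describe the spots.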